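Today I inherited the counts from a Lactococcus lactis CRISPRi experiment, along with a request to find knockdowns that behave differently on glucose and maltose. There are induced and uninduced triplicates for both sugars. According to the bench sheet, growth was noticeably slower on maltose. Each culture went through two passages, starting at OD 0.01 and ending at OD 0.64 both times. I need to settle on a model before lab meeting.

I count the generations first. A 64-fold increase is six doublings, so two passages make twelve on either sugar. Had maltose finished with fewer, I would be checking for a curved relationship between the fold changes, which dividing by generations cannot fix. Here it simply took longer to get equally far, so I have nothing to align. I'll put the unaltered counts into DESeq2 with `~ sugar * induced`, test the interaction beyond one log2 unit at adjusted P below 0.05, and propose single-strain growth curves for the strongest genes.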